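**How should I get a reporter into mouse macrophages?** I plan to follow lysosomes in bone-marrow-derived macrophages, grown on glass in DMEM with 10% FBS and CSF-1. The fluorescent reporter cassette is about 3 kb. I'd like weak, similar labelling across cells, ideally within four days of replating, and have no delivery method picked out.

**Best answer:** With famously awkward cells, people tend to discard whole families of vectors at once. Yet members of a family differ, as do cells under different conditions. You will probably hear that AAV is too inefficient and slow for macrophages, and so might miss a simple route that fits your cassette.

The same is said of microglia, their relatives. Nevertheless, neonatal mouse microglia in medium like yours can express single-stranded AAV-DJ dimly and evenly within two days, without detectably inducing inflammatory genes. That hasn't held uniformly across labs, and for macrophages it is only a lead.

Test AAV-DJ with a CBh promoter at about 1.7 × 10^4, 5 × 10^4 and 1.5 × 10^5 genomes per cell. Score labelled cells after two days, and assay Nos2, Ptgs2 and Il1b alongside untreated and LPS controls. Keep the lowest usable dose that leaves those genes quiet, or turn to mRNA if there is none.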